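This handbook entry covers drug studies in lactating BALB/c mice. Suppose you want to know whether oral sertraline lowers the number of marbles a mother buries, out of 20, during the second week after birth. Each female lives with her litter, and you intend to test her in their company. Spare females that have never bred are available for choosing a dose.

Leaving the family together is customary, but it risks a control score too low to fall. C57BL/6J dams bury only about one marble with pups present, whether at home or in a new cage. BALB/c dams need their own check.

1. Compare five to eight untreated dams with pups against a similar number without. This shows whether pups suppress burying in your setup.
2. For separation, put the dam on 5 cm of sawdust and keep the pups warm in another room. Wait 30 minutes, add the marbles, and count those at least two-thirds covered after 20 minutes. Fixed timing keeps scores comparable.
3. Choose the sertraline dose in dams. Repeated low-dose citalopram reduces burying in separated C57BL/6J mothers without detectably affecting females that have never bred, possibly through greater drug sensitivity during lactation.
4. Handle vehicle and treated dams identically, since separation itself can change the score.
5. If dams with pups bury zero to two marbles and separated dams clearly more, run the study without litters and report burying during pup separation.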